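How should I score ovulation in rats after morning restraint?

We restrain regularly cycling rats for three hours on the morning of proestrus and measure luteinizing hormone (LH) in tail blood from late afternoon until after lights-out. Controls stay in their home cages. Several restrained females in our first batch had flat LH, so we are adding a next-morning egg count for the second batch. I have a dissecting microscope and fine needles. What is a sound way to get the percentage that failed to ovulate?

Most people would puncture each ampulla and score an empty one as a failure. That works only if ovulation happened on schedule. Oocytes stay in the ampulla temporarily, so a female that ovulated early can have both flat evening LH and empty ampullae. Search the whole oviduct before calling any animal negative.

1. Collect both oviducts intact, with the ovary and a little uterus. The interval for mice is about 16 to 17 hours after the expected LH peak. Confirm that your concurrent control rats have swollen ampullae containing cumulus-enclosed oocytes at the time you choose.
2. Examine the tissue in buffered saline. Puncture swollen ampullae and count the oocytes.
3. Wherever the ampulla is unswollen or empty, tease open the entire oviduct. Record oocyte position as well as number, and flag damaged tissue, which could have lost eggs.
4. Classify each rat. Ampullary oocytes indicate roughly normal timing, and oocytes further down suggest early ovulation. Two fully searched, empty oviducts mean no ovulation was detected by collection, although it could have come later.
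5. Score LH separately, for example against the mean plus three standard deviations of proestrous morning values in your assay.
6. Tabulate surge status against ovulation class, since they can disagree. An estrous smear cannot settle a disagreement because it reflects estradiol exposure and appears without ovulation too.

The evidence for early ovulation after stress is thin and comes from one mouse strain, so you must establish whether it happens in your rats. Position is also indirect evidence and does not demonstrate an early surge. If you find oocytes downstream, confirm the timing by collecting earlier in another cohort.

For your first batch, report only that no surge was detected within the sampling window in those females. If you saved their ovaries, check for fresh corpora lutea.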